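A plant breeder would naturally assume that a good resistance gene must greatly improve the overall disease score. But a gene can sharply reduce virus and yellowing while the leaves go on curling. The curling keeps the score high, and real protection is underrated.

A cell biologist can be misled in much the same way. The regulator DLC1 stops the signalling protein Rho from switching on at a cell's bottom membrane. Grind up the cell, and active Rho from everywhere else makes DLC1 look idle. In each case, one number blends what responds with what doesn't.

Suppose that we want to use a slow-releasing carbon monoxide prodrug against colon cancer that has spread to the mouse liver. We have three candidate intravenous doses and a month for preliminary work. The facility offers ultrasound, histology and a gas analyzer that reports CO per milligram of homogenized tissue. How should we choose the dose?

Notice that the analyzer gives a blended number too, and blending can shrink an important change until it is lost in the scatter. The liver continually makes CO as it breaks down heme. That pool is our persistent curling, or our Rho elsewhere, while the drug's contribution is the part we care about. In lung metastasis, an effective dose can leave tissue CO apparently unchanged, probably owing to such a background. I would suspect the same in liver, where we could end up discarding a good dose.

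The breeder can score symptoms separately, and the biologist can image one membrane. Our analyzer cannot separate its sources, so we select on biological response. Check tolerability first. Then give each dose, and its matched CO-depleted product, to groups of about six tumor-bearing mice. Measure tumors weekly and confirm by histology. Agree beforehand to advance the lowest tolerated dose that clearly slows growth enough to matter. Liver CO should influence that choice only once you have shown that it follows response in this model.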